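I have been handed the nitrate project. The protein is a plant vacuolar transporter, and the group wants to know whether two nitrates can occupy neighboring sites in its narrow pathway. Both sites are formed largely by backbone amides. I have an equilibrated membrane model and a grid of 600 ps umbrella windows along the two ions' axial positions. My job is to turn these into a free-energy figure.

I could simply run WHAM, but overlap only tells me about the ions. Since amides do the binding, a side chain pointing elsewhere could reshape a site by turning. If it turns only occasionally in 600 ps, I might lose a stable two-nitrate state. The starting structure won't protect me, because rotamer preferences can change with loading.

First, I'll plot side-chain torsions window by window for all lining residues, including backbone-only contributors. I'm looking for rare flips or changes with occupancy. Anything flipping many times per window can stay free.

Second comes the main expense, a complete ion map for each rotamer of a flagged torsion. I'll bias each nitrate separately, at 0.5 Å spacing and 20 kcal/mol/Å². Every window within a map gets the same dihedral restraint, just stiff enough to stop flips, and each map gets its own WHAM run.

Third, I need to know which rotamer the protein prefers. I'll profile the torsion with the sites empty, with each filled alone, and with both filled. I'll try windows every 10° at 20 kcal/mol/rad², stiffening them if barriers go unsampled. Runs begun from different rotamers must agree before I call them converged.

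Fourth, I'll label each map as conditional, since their zeros are unrelated. For one equilibrium figure, I can bias the torsion as a third coordinate or use W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}. Here pₛ is rotamer s's population at reference ion positions z₀, and Wₛ is its map with the restraint's within-basin bias removed. Both routes are standard but untested here, so comparing them would be useful.

Fifth, I'll check reciprocity. A rotamer that stabilizes two nitrates should gain population when two are bound.

The precedent, F357 in CLC-ec1, rests on one force field and short windows, without structural observation of the alternative rotamer. My own torsion plots must decide what I restrain.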